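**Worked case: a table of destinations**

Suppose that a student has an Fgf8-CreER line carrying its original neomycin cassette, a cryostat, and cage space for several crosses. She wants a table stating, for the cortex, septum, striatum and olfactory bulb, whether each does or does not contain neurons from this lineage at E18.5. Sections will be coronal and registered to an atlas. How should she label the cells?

The table demands two kinds of claim, and "does not" is the harder. A heritable marker appears only if it is activated in a progenitor and remains expressed in the progeny. A positive shows that both happened, whereas a negative cannot distinguish missing cells from a missed step.

With the customary choice, ROSA26R lacZ, her cassette could reduce activation, a mistimed pulse could miss progenitors, and the reporter could leave neurons unstained. Each would turn a true "yes" into a "no".

She therefore cannot enter "no" on the strength of a ROSA26R blank. Because suitable drivers make it label most adult forebrain neurons, she should attend to the driver first, removing the cassette and comparing tamoxifen on successive days, including E8.5 and E9.5.

Experience with the reporter itself is mixed, but it seems to overlook some neurons in this lineage, through an unknown cause. To check, she should breed the driver separately to ROSA26R, which shows progenitors too, and to Tau-lox-STOP-lox-mGFP-IRES-nLacZ, which shows only neurons. She then compares equivalent sections at E18.5 after identical dosing. A structure labeled only by Tau is entered as receiving neurons, provided that no-tamoxifen controls are clean. One blank with both is entered as "not detected", with the driver, timing and reporters stated.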